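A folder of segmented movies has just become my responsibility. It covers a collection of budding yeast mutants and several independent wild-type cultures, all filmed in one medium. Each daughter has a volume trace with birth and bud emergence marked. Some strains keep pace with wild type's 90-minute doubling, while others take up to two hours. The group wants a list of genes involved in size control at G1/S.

Above all, I must compare elapsed G1 time between daughters that started at the same size. Exit volume sounds closer to size control, but a slow daughter does not wait to make up her missing growth. She buds roughly on schedule and smaller. Using volume would fill my list with false inhibitors and let some delayed strains pass as normal.

After dropping births from the final 100 minutes, I want at least 100 daughters per strain. I will lay ten equal-width bins across the overlap of the mutant's and wild type's middle 80% of birth sizes. My score is the mutant's median duration minus wild type's, averaged over bins. A positive score points to a lost activator and a negative one to a lost inhibitor.

For significance, I will merge binwise rank-sum tests with Fisher's method and begin at 0.001. Scoring the wild-type cultures against each other will tell me how many minutes to dismiss as noise.

Treating sick mutants like underfed wild type is an assumption. I will request wild-type movies on slower carbon sources to check that the timing curves superimpose.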